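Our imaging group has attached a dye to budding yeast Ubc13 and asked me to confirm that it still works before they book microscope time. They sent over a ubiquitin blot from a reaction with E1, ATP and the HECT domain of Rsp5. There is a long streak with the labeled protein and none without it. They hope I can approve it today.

Would ruined Ubc13 look any different? Possibly not, since an unchargeable E2 can elicit chains from a HECT fragment. That's poorly documented, so I'll test it here. Approval needs two results. Without Mms2 or ligase, the labeled protein must form a ubiquitin adduct that reductant removes. With ligase, it must make products that an equal amount of folded, similarly labeled catalytic cysteine-to-alanine mutant cannot. Before rejecting the batch, I'll compare ligase reactions containing and lacking Mms2, checking for single ubiquitin additions and unanchored chains.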